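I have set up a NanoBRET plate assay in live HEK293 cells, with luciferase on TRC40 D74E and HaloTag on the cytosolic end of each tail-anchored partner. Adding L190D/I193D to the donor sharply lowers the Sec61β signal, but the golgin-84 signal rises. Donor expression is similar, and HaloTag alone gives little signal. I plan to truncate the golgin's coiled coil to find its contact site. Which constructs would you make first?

Make a D74E/L190K/I193K donor before any truncations. Reversing the charge tests whether golgin-84 is still using the groove.

Mapping the coiled coil assumes that your current mutant cannot hold a transmembrane segment. It does release ordinary clients, even Sec61β with its backup pathways. However, golgin-84 has a histidine at the center of its segment, and the new negative patch may accommodate it.

Measure all three donors with both partners at matched donor and acceptor levels. Subtract the no-ligand background from each acceptor-to-donor emission ratio, then divide by the corresponding D74E value. A golgin signal that survives aspartates but falls with lysines suggests charge-sensitive groove binding, and that is what I would expect. Only if it survives both would I start searching for another contact.

Next, replace the histidine with leucine and repeat the assay, since the electrostatic explanation has not been established. BRET also depends on tag geometry, so verify the pattern by detergent-free immunoprecipitation from cytosol, normalized to bait. Screen future partners for central histidines before interpreting their signals.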